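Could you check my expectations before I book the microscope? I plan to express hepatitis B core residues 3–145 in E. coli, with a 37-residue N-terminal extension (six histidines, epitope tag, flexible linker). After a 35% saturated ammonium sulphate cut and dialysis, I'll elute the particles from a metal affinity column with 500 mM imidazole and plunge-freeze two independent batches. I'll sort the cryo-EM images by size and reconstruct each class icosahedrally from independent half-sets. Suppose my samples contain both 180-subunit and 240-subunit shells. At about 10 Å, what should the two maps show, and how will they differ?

Let's start by drawing one dimer. Each subunit contributes a helical hairpin, and the two pack into a four-helix spike. Residues 3–145 retain essentially the whole assembly domain, including the contacts between dimers, but lack the arginine-rich tail that packages RNA.

Now we add 37 residues to every subunit, about a quarter of the core's length. Could that distort the fold? To matter at 10 Å, it would have to shift helices by several ångströms or disrupt their packing. But the N-terminus lies near the outside of the spike base, where a flexible linker can escape into solvent. We are also selecting assembled shells, which need nearly native contacts. Substantial distortion is therefore unlikely.

Next, could we mistake the tag's appearance for a structural problem? Averaging smears out mobile chains, so we shouldn't expect density for its full mass. However, neighbouring N-termini surround the threefold and local threefold axes, where extensions could gather into weak, poorly resolved protrusions. We can check these at a lower contour against an untagged core model, remembering that noise also accumulates on symmetry axes.

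So we should expect two largely empty, perforated shells built from essentially the same dimer. The 180-subunit map will be T=3, roughly 31–32 nm across, with 90 spikes. The 240-subunit map will be T=4, roughly 34–36 nm across, with 120 spikes. Both will have twelve fivefold vertices, but T=3 has twenty quasi-sixfold positions on the icosahedral threefolds, whereas T=4 has thirty on the twofolds. Spikes should project roughly 2.5 nm, with helices just beginning to separate and no side chains visible. Any tag density should be diffuse and lie between the spikes. The main differences will be size, curvature and spike arrangement, so we can book the microscope.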